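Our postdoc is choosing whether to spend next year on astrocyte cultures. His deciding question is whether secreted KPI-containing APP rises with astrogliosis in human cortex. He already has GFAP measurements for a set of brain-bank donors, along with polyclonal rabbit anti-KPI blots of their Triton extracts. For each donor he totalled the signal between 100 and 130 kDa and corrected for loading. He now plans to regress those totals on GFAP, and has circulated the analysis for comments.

Totalling everything in APP's size range is the customary shortcut, but it can feed a mixture into the regression. Cortex may give an anti-KPI band near 100 kDa that is recognised by neither sAPPα nor sAPPβ antibodies. If this material, possibly APLP2 or immature APP, varies with gliosis, it could produce a slope or flatten a real one. More full-length APP could likewise produce a slope without any change in secretion.

He should begin with the buffer. Triton solubilises full-length APP, which centrifugation will not then remove. Calling an anti-KPI signal secreted would require something like a detergent-free, high-speed supernatant shown to lack full-length protein with an APP C-terminal antibody.

Next he should assign the bands, particularly as the evidence for the extra one is limited to a single antiserum and a few extracts. He can separate spare extract on a 7.5% gel and image anti-KPI and mouse cleavage-specific anti-sAPPα in two colours, with anti-sAPPβ in neighbouring lanes if its host is rabbit. The band he wants coincides with the upper sAPPα band, and he should mark it against the ladder. The lower sAPPα band belongs to APP695 and cannot validate any KPI signal.

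With GFAP values hidden, he should set a rule for unresolved lanes and remeasure every donor. One narrow box of constant size should enclose the upper band and stop at the dip above the lower one. Background regions must avoid both, and the box should match the overlap wherever he has co-probed. The lower band gets its own column, marked unidentified.

He can then regress the normalised upper band on GFAP, describing it as pooled APP-KPI. For his actual decision, he should repeat the regression using the upper band from each cleavage-specific antibody. Even a clear association would only motivate the cultures, because a blot cannot show which cells made the protein.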